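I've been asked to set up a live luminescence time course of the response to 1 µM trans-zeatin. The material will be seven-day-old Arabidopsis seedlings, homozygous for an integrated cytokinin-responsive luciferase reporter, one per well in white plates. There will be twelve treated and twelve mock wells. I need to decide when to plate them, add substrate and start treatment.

An inducible reporter will be waiting for its stimulus, and I know that nominally inactive things can do a good deal. Bacteria deprived of a sugar-supplying enzyme still leak when exposed to an antibacterial protein needing that sugar, possibly because some remains.

In freshly transfected suspension protoplasts, uninduced luciferase probably builds up overnight and hides the response, hence luciferin at six hours and hormone at seven. But that advantage depends on expression having only just begun. My seedlings have carried the gene all their lives. Plating delivers no new DNA, so there is no early window before the reporter has been expressed.

I'll follow the ordinary routine for a stable line. I'll plate the seedlings with luciferin the day before, let them settle overnight, record a baseline in the morning, and then add zeatin or mock.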